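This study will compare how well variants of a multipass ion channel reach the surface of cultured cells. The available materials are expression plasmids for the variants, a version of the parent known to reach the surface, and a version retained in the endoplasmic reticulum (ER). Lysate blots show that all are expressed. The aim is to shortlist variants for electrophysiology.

**Assay selection.** This decision takes priority because sulfo-NHS biotinylation can largely miss a surface protein whose extracellular amines are inaccessible. Loading and leakage controls would still look normal. We will examine a predicted structure of the exact construct, disregarding lysines that are buried, membrane-adjacent or salt-bridged. Biotinylation will be adopted only if exposed lysines remain, no variant disturbs them, and the surface-localized parent labels well above the retained parent. Results from orthologs will not qualify. Otherwise, the following procedure applies.

**Samples.** Every variant and both controls will carry C-terminal mCherry and be coexpressed with EGFP-CAAX. If antibody staining of permeabilized cells replaces the fusion, it will first be validated on both controls.

**Acquisition.** An operator blind to construct identity will collect confocal sections with a distinct cell edge. Acquisition settings and thresholding rules will remain constant.

**Outcome.** Each cell will receive a thresholded Manders coefficient, defined as summed EGFP intensity in pixels where both channels exceed threshold, divided by summed EGFP intensity in all pixels where EGFP exceeds threshold. The controls must separate clearly before variants are interpreted.

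**Comparison.** Sample size will be set from the spread among the controls. Variants will be ordered by their means across independent transfections, with differences inside replicate variation reported as ties.

**Confirmation.** Leading variants will undergo plasma membrane isolation and western blotting, normalized to Na/K-ATPase. Because organelle contamination gives even retained protein some signal, we will compare with the retained parent and probe for an ER marker. A variant supported by both imaging and fractionation will advance even if it biotinylates weakly.

**Limits.** Colocalization distinguishes large differences, but has not been validated for fine ranking and cannot establish membrane insertion. Current amplitude will be measured separately, since auxiliary subunits can change it severalfold with little change in surface abundance.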